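Radioactive pyrophosphate ends up in ATP only when an amino-acid-activating enzyme runs in reverse. A screen based on that label can miss a functional enzyme, probably one that hardly reverses, while chemically trapping its forward product reveals the activity.

Likewise, cultured reporter cells announce α-synuclein seeds by growing fluorescent protein clumps. Some brain extracts containing real seeds produce nothing, possibly because the cells divide faster than the clumps grow. Both tests ask their subjects to perform a further task.

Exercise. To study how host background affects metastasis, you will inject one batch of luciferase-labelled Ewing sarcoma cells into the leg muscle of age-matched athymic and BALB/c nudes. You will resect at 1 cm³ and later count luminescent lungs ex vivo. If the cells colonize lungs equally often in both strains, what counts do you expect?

Solution. They need not be equal. Colonizing cells have their own further task, comparable to reversing or clumping: they must form enough tumor for the camera. In BALB/c nudes they can fall short, probably through slower growth, giving no luminescent lungs despite an incidence near 60%. You would mistake smaller metastases for resistance to colonization.

Evidence from different laboratories conflicts, so pilot about ten untreated mice per strain with both imaging and histology. Section all lungs at regular intervals, recording incidence, number of foci and lesion size separately. Score and power the strain comparison on histological incidence.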